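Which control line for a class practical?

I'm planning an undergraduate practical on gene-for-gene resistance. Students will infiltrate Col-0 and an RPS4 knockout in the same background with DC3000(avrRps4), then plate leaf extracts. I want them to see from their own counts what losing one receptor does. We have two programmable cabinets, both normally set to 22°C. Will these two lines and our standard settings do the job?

Keep the lines, but reset one cabinet to 24°C for both growth and infection. At 22°C your students would see two equally resistant plants and conclude that RPS4 does nothing. SNC1 accounts for some of that cover, and the rest is unexplained. At 24°C, the knockout becomes fully susceptible and the wild type stays resistant. Don't overdo it, because 28°C disables resistance in both.

Do a rehearsal before term, since findings vary from lab to lab and your particular allele may behave differently. Put both genotypes in each cabinet, with the same lighting and humidity. Infiltrate at 5×10⁴ CFU/mL, using empty-vector bacteria as well as the avrRps4 strain, and plate on days 0, 2 and 4. The gap in log counts between the two strains is the protection. Rehearse again with the cabinets reversed to rule out a cabinet effect.

If the knockout loses its protection only in the warmer cabinet, teach the practical at 24°C and give students the 22°C results too, marked with accession and temperature.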